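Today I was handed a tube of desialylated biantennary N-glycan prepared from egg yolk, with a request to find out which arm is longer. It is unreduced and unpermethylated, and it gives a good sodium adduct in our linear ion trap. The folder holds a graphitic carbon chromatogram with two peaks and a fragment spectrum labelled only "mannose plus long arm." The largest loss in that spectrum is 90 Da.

I need to know how that fragment was made. A modest lead for the 90 Da loss could come from a pure 1→6 linkage if the 3-arm was cleaved last, so picking the tallest peak could give me the wrong arm. Subtracting the ordinary 1→6 pattern would be no better, since it would invent a 1→3 share of around 30% of the cross-ring signal. I will acquire the data again.

First I will isolate the sodiated glycan, using helium and 30–40% normalized collision energy for fragmentation. I will remove the core GlcNAc residues to get the C ion, remove the shorter arm, and write down that order. Then I will fragment the product and measure its losses of 60, 90 and 120 Da. If all three are faint, I should check whether the mannose is still branched.

For this route, I expect a longer 6-arm to give 4 : 6±1 : 1±0.5. I will accept a longer 3-arm only if the 90 Da loss is at least five times each of the others.

Next I will go back to the intact glycan and remove the shorter arm first and the core last. A 6-arm should now give 5 : 3.5±1 : 1±0.5, taking the 90-to-60 ratio from about 1.5 to about 0.7. That shift is my most useful check. If the 90 Da loss exceeds its route's range without reaching fivefold dominance, I will suspect a mixture.

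The two chromatographic peaks might just be anomers. I will collect each, leave them for six hours at room temperature, and reinject. Anomers will each regenerate the same pair.

The ratios have a slim experimental basis, so I want a known standard run both ways here. Even if everything fits, my report must say that a minor isomer is not excluded.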